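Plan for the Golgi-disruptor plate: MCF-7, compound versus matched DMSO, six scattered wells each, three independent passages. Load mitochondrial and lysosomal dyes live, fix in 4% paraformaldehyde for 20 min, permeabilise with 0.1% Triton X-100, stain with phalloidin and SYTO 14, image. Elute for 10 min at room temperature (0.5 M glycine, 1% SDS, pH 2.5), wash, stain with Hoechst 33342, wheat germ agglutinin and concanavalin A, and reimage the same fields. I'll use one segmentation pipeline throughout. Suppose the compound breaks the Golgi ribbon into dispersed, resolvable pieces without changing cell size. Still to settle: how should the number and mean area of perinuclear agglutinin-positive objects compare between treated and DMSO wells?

Wheat germ agglutinin binds the sialic acid and N-acetylglucosamine on Golgi glycoconjugates. In DMSO wells, the perinuclear ribbon should segment as one or a few large connected objects per cell. Breaking it into resolvable pieces divides roughly the same material among more objects, and with cell size unchanged, the region being measured stays comparable.

The Golgi is only imaged after the acidic SDS step, so could elution itself produce the morphology? To change the comparison, it would have to strip most of the Golgi glycoproteins, shatter control ribbons or merge the treated fragments. By then, however, the cells have had 20 minutes in 4% paraformaldehyde, which crosslinks the proteins in place, and Triton has already removed much of the extractable lipid. Ten minutes at room temperature should release noncovalently bound dyes while leaving that protein framework intact at light-microscope resolution. Any modest loss of brightness will be shared by treated and DMSO wells, so the elution can stay as planned.

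I'll calculate object count per cell and mean object area, summarise each by well, and compare conditions within each passage, treating the three passages as the biological replicates. The size of the change will depend on how finely the ribbon breaks.

Treated wells should show more perinuclear agglutinin-positive objects per cell, with a smaller mean area, than DMSO wells.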